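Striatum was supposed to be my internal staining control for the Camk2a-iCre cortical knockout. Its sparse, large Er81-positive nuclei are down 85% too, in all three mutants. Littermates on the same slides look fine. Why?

Most likely your Cre is active there too. Sparse, large Er81-positive striatal nuclei are probably cholinergic interneurons, and the BAC Camk2a-iCre line recombines in roughly four fifths of them, as well as in spiny neurons. If Er81 is your floxed gene, an 85% drop is about what I'd expect, even if every cell survives. Normal littermates on the same slides argue strongly against a staining failure.

Co-stain for ChAT and Er81, ideally with a Cre reporter. Normal numbers of ChAT cells, mostly reporter-positive and lacking Er81, would support direct deletion. Mostly reporter-negative cells would suggest secondary downregulation, while fewer ChAT cells could mean cell or marker loss. Also test tail DNA for the deleted allele, since Camk2a drivers can recombine in the germline, particularly through males.

Use the littermates as your staining control, or try cerebellar granule cells after confirming they're spared. If you need a cortex-specific claim, use local AAV-Cre, or Emx1-Cre if embryonic deletion is acceptable.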